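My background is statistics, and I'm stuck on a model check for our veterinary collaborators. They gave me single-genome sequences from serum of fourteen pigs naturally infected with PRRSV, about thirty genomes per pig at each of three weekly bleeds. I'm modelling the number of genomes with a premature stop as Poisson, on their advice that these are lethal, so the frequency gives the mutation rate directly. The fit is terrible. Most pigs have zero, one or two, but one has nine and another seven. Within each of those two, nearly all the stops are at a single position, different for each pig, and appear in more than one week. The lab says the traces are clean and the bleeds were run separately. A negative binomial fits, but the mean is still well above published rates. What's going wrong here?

The two outlying pigs almost certainly carry stop mutations that arose once and were inherited, so you are counting descendants as independent events. Frequency equals mutation rate only if each stop is a dead end. A negative binomial absorbs the clustering but leaves those descendants in the mean.

There are two likely reasons for the persistence:

- The stop is not lethal. One near the end of a gene may leave a working protein, and truncated GP3 variants occur in PRRSV. Such sites should be removed from both the count and the denominator.
- The stop is lethal alone, but intact viruses in the same cell probably supply the missing protein. This complementation would let a defective lineage keep spreading.

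To distinguish them, ask your collaborators where each stop falls, checking the reading frame because PRRSV genes overlap. A terminal stop suggests tolerance, while an early one in an essential gene suggests complementation. Then build a tree for each pig with the stop site masked. Clustering of carriers supports inheritance, although low diversity may leave this unresolved. A mutational hotspot is unlikely, since it should produce the same stop in several pigs.

I would refit the Poisson counting each distinct stop (same position and substitution) once per pig, pooling all three bleeds. With about ninety genomes per pig and ordinary polymerase error rates, independent repeats are rare, so this loses almost no real events. Use an offset for the log of the mutational opportunities. For each genome, count the single-base changes that would create a lethal stop, divide by three, and sum across all genomes, including identical ones. This gives a per-site rate, assuming equally likely substitutions. Report it alongside fits using all stops and dropping the persistent lineages, and check dispersion by parametric bootstrap, since the counts are small.

If the estimate stays high, suspect reverse transcription errors. These occur before amplification, so they give clean traces and can be as common as real mutations. The lab can measure the background by processing RNA transcribed from a clone, though that adds some transcription error. Stops seen once may also be inherited, so treat the estimate as a likely upper bound, especially without that control, and check that the published rates are also per site per infection cycle.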